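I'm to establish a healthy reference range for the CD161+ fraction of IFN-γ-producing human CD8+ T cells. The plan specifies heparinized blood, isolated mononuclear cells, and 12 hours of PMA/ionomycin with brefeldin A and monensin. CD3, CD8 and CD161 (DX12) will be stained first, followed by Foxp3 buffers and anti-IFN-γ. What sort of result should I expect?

My numerator depends on a receptor staying visible on heavily stimulated cells. Whenever a cell's state weakens its identifying signal, the affected cells slip into the negative gate. I remember that receptor-binding probes can miss tumour T cells that still make cytokine, probably because their receptors are too few or bind too weakly.

My producers would likewise stay in the denominator while dropping out of the numerator, since this stimulation sharply lowers surface CD161. The range would come out low, by an amount I can't predict, and we would be calling that normal.

The useful particular is that CD161 appears to be internalized, and DX12 still recognises it after these buffers. I'll keep viability, CD3 and CD8 staining before fixation, then permeabilize, block Fc receptors and add DX12 alongside anti-IFN-γ for 30 minutes at 4°C. Recovery may be incomplete, so each donor gets an identically processed unstimulated sample. I'll label the range as combined surface and intracellular CD161.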